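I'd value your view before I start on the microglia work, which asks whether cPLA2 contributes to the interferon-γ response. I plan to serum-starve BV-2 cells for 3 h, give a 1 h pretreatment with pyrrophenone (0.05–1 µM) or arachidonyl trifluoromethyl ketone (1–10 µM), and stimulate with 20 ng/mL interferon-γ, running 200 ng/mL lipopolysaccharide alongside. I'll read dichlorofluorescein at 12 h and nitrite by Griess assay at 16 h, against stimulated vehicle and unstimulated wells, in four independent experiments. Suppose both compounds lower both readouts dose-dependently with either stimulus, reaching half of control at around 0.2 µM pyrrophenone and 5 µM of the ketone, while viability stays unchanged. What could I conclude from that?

The inhibitor approach rests on work with purified enzyme and mammalian cells such as platelets and monocytes. It assumes that the cells contain cPLA2α, that the compounds reach it, and that the concentrations used are reasonably selective. BV-2 cells are macrophage-like and express the enzyme, and low-serum conditions limit sequestration of these lipophilic drugs. The Griess assay needs substantial nitric oxide output, which mouse myeloid cells readily provide through inducible nitric oxide synthase. The methods therefore suit this material.

Action on other targets is the main alternative. The ketone also inhibits calcium-independent PLA2 and other lipid-metabolizing enzymes, so it would be weak evidence alone. Pyrrophenone is structurally unrelated and much more selective, although it can disturb calcium handling toward micromolar concentrations. To overturn the reading, both compounds would need to suppress the same outputs through other targets, at doses and in a potency order that happen to match cPLA2 inhibition. Half-effects at 0.2 and 5 µM make that considerably less likely than the shared target, and unchanged viability removes cell loss as the obvious common cause.

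Dichlorofluorescein also needs careful wording, because it responds to several oxidants, including products derived from nitric oxide. The two readouts may therefore be partly linked. This prevents assigning the fluorescence to a particular oxidant or oxidase, but even complete overlap would leave the nitrite result intact.

The results would support the conclusion that cPLA2 activity contributes to nitric oxide production and cellular oxidant generation in BV-2 cells stimulated with interferon-γ. The parallel lipopolysaccharide result suggests a role common to both responses. This is sound pharmacological evidence, and the plan can proceed as written. It would not establish an absolute requirement or identify the downstream lipid mediator, and knockdown would be the natural extension for confirming the target genetically.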